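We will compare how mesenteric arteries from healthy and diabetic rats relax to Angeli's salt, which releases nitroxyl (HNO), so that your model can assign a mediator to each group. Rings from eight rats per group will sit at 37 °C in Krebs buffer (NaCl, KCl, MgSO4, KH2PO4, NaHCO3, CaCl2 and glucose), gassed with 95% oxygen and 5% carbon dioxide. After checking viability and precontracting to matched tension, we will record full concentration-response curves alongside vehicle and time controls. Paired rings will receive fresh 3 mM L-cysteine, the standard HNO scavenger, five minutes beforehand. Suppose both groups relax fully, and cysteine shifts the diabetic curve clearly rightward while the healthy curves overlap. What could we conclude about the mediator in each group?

Angeli's salt releases HNO and nitrite within minutes at 37 °C. Nitrite is a weak dilator in oxygenated buffer at neutral pH, so it should matter only at the highest doses. Unequal tone and fading contraction are also unlikely explanations, given the matched tension and time controls.

The harder question is what reaches the muscle. Reading cysteine sensitivity as a signature of HNO presumes that the donor's product stays as HNO in the untreated bath. This Krebs recipe contains no chelator, and ordinary salts carry trace copper, which oxidises HNO to nitric oxide (NO). Some relaxation in either group could therefore come from NO made in the buffer. Sharing a buffer does not cancel this, because diabetic arteries often produce more superoxide, which destroys NO. The same mixture could act mainly through NO in healthy rings and through the remaining HNO in diabetic rings, mimicking a difference in how the tissues process HNO.

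Cysteine cannot settle the matter. At 3 mM it is in large excess and traps HNO rapidly, so inadequate scavenging is unlikely. However, trapping HNO also removes a precursor of NO, so a shift does not identify the final messenger. Cysteine also binds copper and can enhance NO responses, partly through nitrosothiol formation. Overlapping curves could thus conceal lost HNO activity offset by stronger NO activity. Full relaxation adds little, since either species can produce it.

The supportable conclusion is that relaxation is cysteine-sensitive in diabetic rings, consistent with HNO involvement, while the healthy mediator remains unidentified. Labelling the groups as HNO-mediated and NO-mediated risks building a buffer artefact into the model. That ambiguity is fairly certain, although the extent of conversion is unknown. Before assigning mediators, run both groups with a chelator, such as about 25 µM EDTA, and add paired rings with the NO scavenger carboxy-PTIO, alone and with cysteine.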